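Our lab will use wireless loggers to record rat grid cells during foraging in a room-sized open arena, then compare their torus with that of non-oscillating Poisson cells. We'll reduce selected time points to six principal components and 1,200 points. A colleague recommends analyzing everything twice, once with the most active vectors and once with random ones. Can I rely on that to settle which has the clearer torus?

It exposes a reversal, but may leave the winner unsettled. With one rule you could misjudge either dataset, since random points greatly weaken open-field recorded tori and sharpen plain Poisson ones.

Pilot both datasets using the top 15,000 vectors and a few equal random draws, scoring H1 and H2 separately against an ideal torus. If conclusions shift beyond draw scatter, your colleague's approach is worth trying first, with about 20 draws and runs. Add a shared-oscillation model, which responds like recordings and fits them better on active vectors. Where rankings disagree, report both.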